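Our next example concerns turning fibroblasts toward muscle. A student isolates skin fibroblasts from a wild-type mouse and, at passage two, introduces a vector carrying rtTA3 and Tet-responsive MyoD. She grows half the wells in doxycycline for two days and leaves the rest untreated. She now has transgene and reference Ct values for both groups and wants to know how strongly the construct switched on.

Most people would compare treated with untreated wells, and here they would be right. That baseline misleads when earlier engineering, such as Tet-Off immortalization, has left tTA in the host to drive the promoter without doxycycline. Fresh cells from a wild-type mouse have no tTA. So subtract reference Ct from transgene Ct to obtain ΔCt, then calculate 2^(untreated ΔCt − treated ΔCt). She can expect roughly 10-100-fold induction, confirm that untreated expression is comparatively small, and report the ratio as usual.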